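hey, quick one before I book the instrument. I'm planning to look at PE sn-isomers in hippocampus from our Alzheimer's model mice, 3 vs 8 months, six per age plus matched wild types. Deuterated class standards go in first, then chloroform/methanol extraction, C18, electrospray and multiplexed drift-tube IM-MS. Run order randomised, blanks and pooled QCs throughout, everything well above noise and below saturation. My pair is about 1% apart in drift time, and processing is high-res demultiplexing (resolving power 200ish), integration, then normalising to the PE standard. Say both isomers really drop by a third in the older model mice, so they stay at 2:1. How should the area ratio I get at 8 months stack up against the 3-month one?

If the ratio shifted falsely while blanks and pooled QCs looked fine, the cause would have to depend on the individual sample or its intensity, because a pool tests only one composition.

One candidate is demultiplexing that trims the weaker isomer as its signal falls. However, a 1% separation at a resolving power of 200 is about two peak widths at half height, so overlap is small for a 2:1 pair. A drop of one third is also modest, and both peaks remain well above noise. Appreciable distortion is unlikely, and any fixed integration bias would apply at both ages.

Another candidate is age-dependent ion suppression that the class standard misses because it elutes elsewhere. That could bias the apparent size of the decline, but the sn-isomers elute almost together and ionise very similarly, so they should be suppressed alike. The standard itself cancels exactly when one isomer is divided by the other.

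The area ratio at 8 months should therefore match the 3-month ratio, at about 2:1 within measurement scatter. Each normalised area should fall to roughly two thirds of its earlier value, given equal tissue input. Nothing here argues against booking the instrument.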